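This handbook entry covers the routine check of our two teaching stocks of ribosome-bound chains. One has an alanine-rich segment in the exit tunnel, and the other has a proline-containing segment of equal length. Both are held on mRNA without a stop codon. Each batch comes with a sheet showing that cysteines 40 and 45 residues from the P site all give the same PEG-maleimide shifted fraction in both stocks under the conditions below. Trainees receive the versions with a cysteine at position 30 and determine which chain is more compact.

Use a direct comparison for these stocks. Raw labelling can rank chains wrongly when their exposed cysteines plateau at different levels, and each chain must then be scanned against its own plateau. The batch sheet shows a common plateau for this pair, so that source of error is absent.

1. Isolate both sets of complexes through sucrose cushions and resuspend them in the same cold, thiol-free buffer. This removes released chains and small thiols that would consume the reagent.

2. Set aside a portion of each and treat it with RNase. Releasing the chain provides a check that its cysteine can react once the ribosome no longer covers it.

3. Incubate all portions with 1 mM of 5 kDa PEG-maleimide for two hours on ice. Matching the conditions keeps the samples comparable with each other and with the sheet.

4. Quench with excess thiol, so that buried cysteines cannot react when the complexes are taken apart.

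5. Precipitate peptidyl-tRNA from the intact samples to select chains that were still attached. Recover total protein from the RNase controls, since their tRNA has been digested.

6. Resolve the products on a gel, subtract background, and calculate f = shifted/(shifted + unshifted). Using a fraction within each lane allows for unequal loading.

7. Confirm that any protected cysteine labels better after release. Do not demand a complete shift, because even released chains may label only partly.

8. Compare f between the intact stocks across replicates. The stock with clearly lower labelling at position 30 is the more compact, because it keeps that residue better sheltered in the tunnel. If the values overlap, record that this position does not separate them.

9. Report the result as relative compaction. Protection alone cannot distinguish a short helix from looser shortening spread along the chain.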